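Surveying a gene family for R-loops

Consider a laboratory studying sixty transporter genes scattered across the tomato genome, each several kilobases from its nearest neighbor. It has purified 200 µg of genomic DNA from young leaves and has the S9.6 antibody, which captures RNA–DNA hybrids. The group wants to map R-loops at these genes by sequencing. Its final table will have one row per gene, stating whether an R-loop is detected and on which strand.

Most people would begin by fragmenting the DNA with restriction enzymes, and here that is the right choice.

Restriction digestion causes trouble when the question is where an R-loop starts or stops. The antibody recovers the hybrid together with its flanking duplex, so peaks widen and their edges mostly fall at restriction sites. Such questions call for mung bean nuclease, at 5 U in 100 µl overnight at 37 °C, which cuts the junctions and largely preserves the hybrid. S1 is no equivalent, because it can displace boundaries and distort the map. This laboratory, however, is recording only presence and strand, and it has ample DNA. A wider peak changes neither entry, so the usual procedure applies.

1. Choose a restriction cocktail, and check against the genome sequence that it separates each gene from its neighbors.
2. Digest replicate DNA portions to completion under the supplier's conditions, and inspect a little on a gel.
3. Purify with phenol-chloroform and precipitate with ethanol.
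4. Treat half of each digest with RNase H, which destroys the RNA in hybrids. Incubate the other half without enzyme.
5. Sonicate to about 250 bp and reserve some material as input.
6. Immunoprecipitate both halves with S9.6, wash the beads, then elute and purify the DNA.
7. Prepare single-stranded DNA libraries to retain strand information, and sequence them along with the input.
8. Align the reads and call peaks against input separately for each strand.
9. Score a gene as positive when it overlaps a reproducible peak that disappears after RNase H treatment, and record the strand.

Report the remaining genes as having no detectable signal, since a rare hybrid could be missed. The table then answers the question, and no junction-cutting nuclease is needed.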